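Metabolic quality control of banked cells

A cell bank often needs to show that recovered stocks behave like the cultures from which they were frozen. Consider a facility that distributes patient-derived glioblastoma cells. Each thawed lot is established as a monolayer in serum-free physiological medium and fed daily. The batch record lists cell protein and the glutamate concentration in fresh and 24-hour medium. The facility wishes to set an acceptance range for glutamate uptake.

An acceptance test must be able to fail a poor lot, and a 24-hour glutamate measurement may be unable to do so. The medium supplies only about 100 µM, which these cells can remove within roughly 3 hours. Each feed is then a short pulse followed by some 21 hours at the assay's floor. A lot with half the normal activity would finish in about 6 hours and look identical the next day. The specification must therefore rest on the initial rate, obtained as follows.

1. Feed cultures at the standard density and volume. Withdraw medium immediately and after 0.5, 1, 2, 3, 6 and 24 hours, treating wells without cells identically.
2. Correct the readings for changes in the cell-free wells. Fit a line through the early, approximately linear decline, excluding the flat tail.
3. Verify that several fitted readings are comfortably above the detection limit and that omitting the latest hardly alters the slope. Otherwise, repeat with earlier sampling or more medium.
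4. Multiply the hourly fall in µM by the volume in mL and divide by cell protein in mg. For illustration, a fall of 40 µM per hour in 2 mL over 0.4 mg of protein corresponds to 200 nmol per hour per mg.
5. Divide the starting concentration by the hourly fall to estimate depletion time, here 2.5 hours. Compare lots before this point. Standardize medium volume per cell, since the time scales roughly with it.
6. Record glutamine as well. Its release is consistent with conversion of some glutamate by glutamine synthetase.

Older batch records with exhausted endpoints document the glutamate supplied and give only lower bounds on uptake.

Rapid clearance is not seen in every laboratory, and each facility should confirm it with its own time course. Sparse cultures, larger volumes and spheroids may behave differently, while serum-grown lines in conventional media can release glutamate.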